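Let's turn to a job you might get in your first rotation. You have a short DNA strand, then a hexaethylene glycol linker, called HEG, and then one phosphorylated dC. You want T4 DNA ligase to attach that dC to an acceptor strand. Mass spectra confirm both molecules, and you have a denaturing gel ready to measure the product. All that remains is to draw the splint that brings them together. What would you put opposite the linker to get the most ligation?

Many of you will pick a run of adenines, because they stack like a helix. But imagine tying a short string to both ends of a longer rod. You can't do it unless the rod bends. Those unpaired bases must fit the linker's reach or loop out, and thymidines seem to loop far more readily.

So begin with distance. Take the linker's extended phosphate-to-phosphate length, 24.5 Å for HEG, and multiply by 0.79. Its typical span is about 19 Å. Now add one to your number of spacer bases and call that m. Their stacked span in ångströms is d = √[(3.3m)² + (20 sin(17.3° × m))²]. Two bases give 18.6 Å, a good fit. Six give about 29 Å.

Then choose the base, and choose thymidine. Two thymidines should capture most of your dC within six hours at 20°C. At two bases, adenines cost you little, but at six, expect tens of times less product than with thymidines. If you remember one thing today, make it that.

Now mix the reaction for a single turnover: 3.3 µM substrate, 4 µM ligase, and 1.25 equivalents apiece of acceptor and splint. Hold ATP to 33 µM or less, or you will strand the adenylated intermediate.

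Finally, follow your phosphorylated substrate over time on the gel. Measure substrate, product and the adenylate about one nucleotide above substrate. Is adenylate piling up? Lower ATP, check the pairing or allow longer. Is the substrate just sitting there? Suspect your spacer. Run a mismatched splint as well, usually expecting around a hundredth as much product.

Calibrate again for each tethered base, since dA and dT can be sluggish and dT can ligate well opposite G. Our picture is inferred from yields and geometry with one ligase, linker and junction. For another linker, recalculate and test the neighboring lengths. Ordinary nicked duplexes need none of these spacer rules.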